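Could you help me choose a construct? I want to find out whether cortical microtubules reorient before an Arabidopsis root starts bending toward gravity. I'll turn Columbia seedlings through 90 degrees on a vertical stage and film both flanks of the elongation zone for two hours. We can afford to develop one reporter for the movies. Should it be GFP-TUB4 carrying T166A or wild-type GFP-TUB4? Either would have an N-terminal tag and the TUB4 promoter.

Choose T166A. To time reorientation you need visible root filaments, and this version labels them strongly. The wild-type fusion labels shoot microtubules but stays cytosolic in roots, leaving you no angles to measure.

Keep the TUB4 promoter, and select lines by looking at the elongation zone itself. Since bending depends on growth, compare root elongation and twisting with untransformed Columbia, and confirm dynamics with an independent marker before quoting reorientation rates. Then film the gravity response in a T166A line that passes those checks.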